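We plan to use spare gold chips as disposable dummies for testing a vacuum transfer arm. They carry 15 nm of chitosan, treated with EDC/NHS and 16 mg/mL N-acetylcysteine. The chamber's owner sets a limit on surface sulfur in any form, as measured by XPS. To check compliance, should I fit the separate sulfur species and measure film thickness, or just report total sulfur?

A pooled measurement misleads when it is all credited to one process. Sludge tests, for example, can overstate biodegradation by counting all the carbon that leaves solution, some of which has probably just stuck to solids. Your chips invite a similar error: concentrated thiol can apparently displace thin chitosan and bind the gold, so high sulfur may signal coating loss while passing for good grafting.

That may well happen at your concentration. But the limit covers sulfur wherever it is attached, and a dummy needs no intact coating. Neither peak fitting nor thickness could change your decision. Measure total sulfur in the usual way and compare it with the limit.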